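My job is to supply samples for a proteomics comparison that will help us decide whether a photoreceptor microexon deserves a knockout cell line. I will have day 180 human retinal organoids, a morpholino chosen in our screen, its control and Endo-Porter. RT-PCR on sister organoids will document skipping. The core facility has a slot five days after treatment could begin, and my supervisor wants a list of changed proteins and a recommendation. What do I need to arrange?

Above all, I need to move the harvest to week 4. Morpholino skipping builds over a month in organoids of this age, at least for PROM1 exon 4, where outer segment shortening only becomes clear at that point. My exon may differ, but I should allow for the same delay. At day 5 I could be comparing two nearly identical proteomes, and we might cancel the knockout on the strength of an empty list.

Raising the dose to make the slot won't do. Toxicity increases from 25 µM, and I could end up cataloguing stress proteins. Nor will I dose once, wash and wait, since continued uptake from the medium may be what sustains the rise.

So I will give 10 µM oligo with 6 µM Endo-Porter weekly, with age-matched organoids receiving control morpholino. I can't assume four doses are harmless, so I'll compare lactate dehydrogenase release with untreated wells. I am booking the later slot, and I will submit week 4 samples once RT-PCR confirms substantial skipping.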